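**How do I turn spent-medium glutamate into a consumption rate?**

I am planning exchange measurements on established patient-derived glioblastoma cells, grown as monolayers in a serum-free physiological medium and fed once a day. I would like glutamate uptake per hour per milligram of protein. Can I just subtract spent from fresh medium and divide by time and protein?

**Best answer**

Once a nutrient is gone, its concentration stops recording how fast cells can remove it. Cultures like yours clear their roughly 100 µM glutamate in around 3 hours. Your calculation would then describe the medium recipe and underestimate uptake by a factor of about eight or more. The cells probably also sit near zero for about 21 hours between feeds.

Not every lab sees the same thing, so look at your own wells. Without changing density, volume or feeding, measure glutamate at 0, 1, 3 and 24 hours, with matching coated wells that contain only medium. If it drops steadily and plenty remains, your subtraction is fine. If it levels off or runs out later, fill in more times.

If it disappears within hours, and only where there are cells, collect several samples inside the first 3 hours. People do this from experience, rather than because it has been benchmarked against endpoints. Fit only the initial straight stretch, comfortably above the detection limit, with slopes in µM per hour. Then report nmol per hour per mg as (cell-free slope − culture slope) × mL of medium ÷ mg of protein.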